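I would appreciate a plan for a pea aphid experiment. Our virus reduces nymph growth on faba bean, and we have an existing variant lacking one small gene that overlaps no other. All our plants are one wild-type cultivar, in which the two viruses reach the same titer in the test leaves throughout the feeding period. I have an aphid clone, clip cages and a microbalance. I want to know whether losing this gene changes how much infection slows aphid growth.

A straightforward weighing experiment will answer this. Growth comparisons become treacherous when a deletion virus needs a silencing-deficient host to reach normal titer, because that host can change the reason aphids grow poorly. Your viruses already accumulate equally in wild-type beans, so you are comparing them in the very host you want to understand.

1. Assign plants of the same age randomly to mock inoculation, intact virus or deletion virus. Intermix them in the growth chamber, keeping their leaves apart and excluding stray aphids.
2. Collect day-old nymphs and weigh at least 24 per treatment individually. Cage each on its own plant, using the same leaf position and time after inoculation.
3. Reweigh after five days, ideally without knowing the treatment. Record deaths and losses separately.
4. Calculate each relative growth rate as (ln final weight − ln initial weight)/5.
5. Sample the test leaves to confirm infection and titer, as you would for any batch.
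6. Repeat with independently raised plants. Analyze growth rate with treatment and batch in the model, and report the three pairwise differences with confidence intervals.

First confirm that intact virus lowers growth relative to mock. Then read the direct contrast between the viruses. If aphids grow faster with the deletion virus, the gene contributes to the penalty, and a return to mock rates suggests it is needed for essentially all of it. If the viruses give similar rates, with an interval tight enough to exclude a difference you would care about, losing the gene has little net effect. A wide interval calls for more replication.

Word the conclusion in terms of aphid growth, for this cultivar, clone and virus strain. You do not need feeding recordings or transfers to healthy plants to support that claim.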